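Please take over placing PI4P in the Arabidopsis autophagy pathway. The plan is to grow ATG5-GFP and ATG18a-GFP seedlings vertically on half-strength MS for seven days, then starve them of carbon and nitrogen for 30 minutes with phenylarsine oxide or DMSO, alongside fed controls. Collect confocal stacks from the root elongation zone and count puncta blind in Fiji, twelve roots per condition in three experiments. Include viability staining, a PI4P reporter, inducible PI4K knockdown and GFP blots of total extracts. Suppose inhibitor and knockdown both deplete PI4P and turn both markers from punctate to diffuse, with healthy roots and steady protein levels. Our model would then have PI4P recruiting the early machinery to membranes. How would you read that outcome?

Let's start with what makes a punctum visible. We see one when enough GFP gathers in a small region to stand above its surroundings. Counting puncta therefore measures clustering, whereas our model is about attachment to membranes.

Phenylarsine oxide reacts with neighbouring thiols in many proteins, so alone it could disperse the markers for unrelated reasons. Agreement with the knockdown, with PI4P depletion confirmed in both, makes that unlikely. Healthy roots argue against general toxicity, and steady levels of full-length fusions argue against degradation or a haze of cleaved GFP. We can reasonably link the loss of puncta to the loss of PI4P.

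Now suppose PI4P plays no part in recruitment, and is instead needed to organise or grow the phagophore. ATG18a could still bind membranes through PI3P, and ATG5 could still associate with the endoplasmic reticulum, but neither would concentrate at a growing structure. In elongating root cells, the vacuole squeezes cytosol and reticulum into a thin layer, where confocal imaging struggles to separate soluble protein from protein spread over membranes. We would see the same diffuse signal. The blots would also look the same, because total extracts combine both pools.

I would read the outcome, fairly confidently, as showing that PI4P is needed to form or maintain these early autophagic structures, with a substantial risk that calling it recruitment names the wrong step. Before making that claim, we should add one experiment: separate soluble and membrane fractions from starved roots with and without PI4P depletion, and blot for both fusions alongside cytosolic and membrane markers. A shift into the soluble fraction would support recruitment or retention, while unchanged membrane association would point towards assembly after binding.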